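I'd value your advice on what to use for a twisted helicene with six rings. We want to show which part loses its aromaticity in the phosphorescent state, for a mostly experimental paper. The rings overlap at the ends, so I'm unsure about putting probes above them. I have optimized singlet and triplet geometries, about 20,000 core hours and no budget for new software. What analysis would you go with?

I'd use the electron density of delocalized bonds (EDDB) as the main analysis, alongside the triplet spin density. It needs no probes, copes with twisted rings, and gives both a picture and a number for each ring. You're right to be wary of NICS here, because a probe between the overlapping ends feels both rings.

Run single points on your two geometries with CAM-B3LYP or ωB97X-D and def2-TZVP, unrestricted for the triplet. The free RunEDDB script can use output from the NBO version included in Gaussian. Report the change in each ring from singlet to triplet, since terminal and inner rings already differ in the ground state. Add HOMA and the normalized multicenter index from Multiwfn, also free, using natural atomic orbitals for the latter. All this should take hundreds of core hours rather than thousands.

First, though, confirm that you have the right triplet. Check wavefunction stability and that S² is near 2, then reoptimize from a slightly distorted geometry without symmetry, because an imposed twofold axis can hide localization on one side. Compare the adiabatic gap, including zero-point energy, with your phosphorescence origin, expecting agreement within about 0.2 to 0.3 eV. Repeat with B3LYP, which tends to spread the excitation more. If the affected rings change, use TDA-DFT and the measured vibronic structure to help choose, or claim only the region common to both.

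If you want to claim Baird antiaromaticity as well as loss of aromaticity, add ring currents from the free GIMIC program. Put the field along the helix axis and integrate through selected bonds, keeping the planes clear of the overlapping turn. Should a referee request NICS, give the component normal to each ring, 1 Å from its outward face, in the supporting information. UB3LYP overstates triplet antiaromaticity in small acenes and may do so here, so call a mildly positive ring antiaromatic only if UHF, which tends to err the other way, agrees.

For the paper, I'd show the two EDDB surfaces at the same isovalue and orientation, with ring values labeled and the spin density beside them.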